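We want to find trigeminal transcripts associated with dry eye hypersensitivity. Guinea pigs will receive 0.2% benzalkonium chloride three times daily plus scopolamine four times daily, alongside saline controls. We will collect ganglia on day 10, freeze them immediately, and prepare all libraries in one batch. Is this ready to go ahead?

Your samples will be labelled with a condition inferred from the treatment given. Yet an unchanging exposure can produce different states in succession, and a terminal sample preserves only the one present that day.

Your ganglia would come from animals whose corneas are nearly numb, probably through acute injury. You could then publish an injury signature as a signature of hypersensitivity.

In this model, the unresponsive, sometimes ulcerated cornea of day 10 becomes hypersensitive by day 21 while dosing continues. Move collection to about day 21 and give both agents until then, with veterinary oversight and humane endpoints. Before collecting, confirm that edema and ulcers have largely resolved, that staining and low tear production persist, and that the animals blink at longer filament lengths than controls. If they do not, review their welfare and retest later.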